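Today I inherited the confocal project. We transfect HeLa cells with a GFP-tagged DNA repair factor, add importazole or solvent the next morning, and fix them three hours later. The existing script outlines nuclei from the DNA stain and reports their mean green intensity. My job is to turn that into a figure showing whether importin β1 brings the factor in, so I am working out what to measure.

A quick plot of nuclear brightness could mistake less protein for less import. Importazole can reduce transient expression this quickly, dimming the cytoplasm even when entry is blocked. I need parallel wells expressing a nucleus-excluded GFP fusion from the same promoter. With background subtracted, I will calculate drug/solvent ratios for both compartments in three independent experiments. My factor's nuclear loss must outstrip its cytoplasmic loss, with no comparable nuclear drop in the control. The dimming varies between systems and my control could misrepresent it, so both constructs also get whole-lysate blots, with and without drug.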